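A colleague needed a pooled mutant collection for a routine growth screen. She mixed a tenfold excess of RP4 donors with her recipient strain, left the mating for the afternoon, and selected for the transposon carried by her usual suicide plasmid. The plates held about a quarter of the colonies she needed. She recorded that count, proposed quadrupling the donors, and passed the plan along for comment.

Review: The proposal assumes that delivery is limiting, but she has not measured how many recipients stayed alive. Her plasmid carries no exclusion gene, so a cell that has already received it remains a target for other donors. Such repeated mating can be fatal, and quadrupling the donors could leave her with even fewer mutants.

The most useful revision is to have the transposon carry RP4 trbK, behind a promoter and ribosome-binding site functional in her strain. Its product curbs additional mating. She should check that keeping the gene does not disturb her growth screen.

She should then cross each plasmid version at 1:1, 10:1 and 40:1 in triplicate, varying neither time nor recipient number. Donor-counterselective plates with and without the transposon antibiotic will give mutant yield and viable recipients. Dividing viable recipients by those from a mock mating without donors gives survival.

If trbK rescues falling survival, she should adopt it at the ratio producing the most mutants. Benefit at 40:1 is untested. If survival is good throughout, transposase expression deserves her attention instead.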